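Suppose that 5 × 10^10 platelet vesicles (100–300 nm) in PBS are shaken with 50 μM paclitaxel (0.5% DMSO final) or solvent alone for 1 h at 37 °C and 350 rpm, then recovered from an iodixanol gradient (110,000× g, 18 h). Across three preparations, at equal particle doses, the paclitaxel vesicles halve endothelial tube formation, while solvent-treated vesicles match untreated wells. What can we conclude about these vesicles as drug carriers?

Let's first ask whether we still have vesicles after loading. Shaking at 37 °C in 0.5% DMSO is mild, well below the solvent levels that disrupt bilayers. Paclitaxel enters membranes, but they accommodate only a few mole percent, and it is no detergent. To overturn our reading, most particles would have to break up or clump while still being recovered in the vesicle band, which is unlikely. The inactive solvent-treated vesicles also show that handling alone creates nothing inhibitory.

Could drug arrive without a carrier? At 50 μM we exceed paclitaxel's aqueous solubility, so some may precipitate, and nanomolar concentrations can affect endothelial cells. However, drug crystals are denser than vesicles and should separate over 18 hours, while dissolved drug has no reason to concentrate in their band. A drug-only gradient would measure any carryover, but vesicle-associated drug is the likelier source of the activity.

So we can reasonably conclude that these vesicles retain paclitaxel through purification and deliver enough active drug to halve tube formation in vitro. We haven't shown whether delivery involves uptake or release into the medium, or whether it offers targeting or greater potency. For a potency claim, we would measure the drug load and compare it with the same dose of free paclitaxel.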